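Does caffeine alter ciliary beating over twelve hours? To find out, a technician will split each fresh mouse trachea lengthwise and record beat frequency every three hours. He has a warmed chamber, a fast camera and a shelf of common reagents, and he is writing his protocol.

Put both potassium and glucose in the bath.

**1. Which recipe suffices?**

Use 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C. Twelve hours of beating requires no added calcium, magnesium or buffer.

**2. Why not use salts alone?**

Without glucose, frequency declines after a couple of hours, mimicking inhibition.

**3. Will the baseline now stay level?**

No, it rises by about a third, so he should leave one half untreated and film both together. As validation is scant, he should also check flow, viability and pH beforehand.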